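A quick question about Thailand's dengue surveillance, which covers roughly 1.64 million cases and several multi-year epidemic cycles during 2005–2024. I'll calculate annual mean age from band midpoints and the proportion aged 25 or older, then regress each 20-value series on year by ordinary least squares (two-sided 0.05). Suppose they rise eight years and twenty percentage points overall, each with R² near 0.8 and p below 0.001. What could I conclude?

You could conclude that reported dengue cases in Thailand have shifted substantially towards older ages, by roughly 0.4 years of mean age and one percentage point in the share aged 25 or older per year.

I do wonder about the epidemic cycles, since neighbouring years may have correlated residuals, making ordinary standard errors too small. But how much room is there? An R² of 0.8 with 20 points gives a t statistic of about 8.5. Even a sizeable lag-one correlation of 0.5 would inflate the standard error only roughly 1.7-fold, leaving t near 5. That still clears your threshold with far fewer effective degrees of freedom. And you span several cycles, so you aren't mistaking a single upswing for a trend. The exact p values may be optimistic, but the rise stands.

The two measures describe the same shift in case ages, with its cause being a separate question. I'd report both slopes and say that adults now make up a considerably larger share of reported dengue.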